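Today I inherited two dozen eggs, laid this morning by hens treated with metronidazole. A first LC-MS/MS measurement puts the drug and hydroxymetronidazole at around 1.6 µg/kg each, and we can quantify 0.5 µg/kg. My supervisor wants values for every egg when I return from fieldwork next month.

Ordinarily I would refrigerate them, but a month at 4 °C costs roughly 60% of the drug and 75% of the metabolite. Multiplying by 0.40 and 0.25 leaves 0.64 and 0.40 µg/kg, near or below our limit. I will therefore homogenise today and freeze single-use portions at −20 °C, where both last a month. Otherwise I would need a more sensitive extraction, calibrated from below 0.40 to above 1.6 µg/kg. These factors are tentative and only for planning, so I will check stored portions against today's values.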